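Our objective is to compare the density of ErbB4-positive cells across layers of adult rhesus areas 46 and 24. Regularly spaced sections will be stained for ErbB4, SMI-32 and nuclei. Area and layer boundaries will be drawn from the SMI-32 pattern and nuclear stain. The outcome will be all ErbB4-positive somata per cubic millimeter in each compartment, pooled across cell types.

SMI-32 will be used in the standard way to draw boundaries. Extra identity checks are needed when sparse overlap is offered as evidence of pyramidal expression, since the antibody labels dendrites of some large multipolar ErbB4 cells in these areas. Our outcome pools all cell types, and the boundaries depend on broad bands of staining that a few such cells will not move. No further marker or dendritic tracing is required.

An analyst will outline areas and layers at low magnification with the ErbB4 channel switched off. Receptor-positive somata will then be counted with optical disectors placed systematically from a random start, using the nucleus as the counting unit. Each will count whether or not it also contains SMI-32.

Density will equal the number counted divided by the volume sampled, with section shrinkage handled identically throughout. Areas and layers will be compared within animals, with the animal as the unit of replication. We will report the results as total ErbB4-positive cell density by area and layer.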